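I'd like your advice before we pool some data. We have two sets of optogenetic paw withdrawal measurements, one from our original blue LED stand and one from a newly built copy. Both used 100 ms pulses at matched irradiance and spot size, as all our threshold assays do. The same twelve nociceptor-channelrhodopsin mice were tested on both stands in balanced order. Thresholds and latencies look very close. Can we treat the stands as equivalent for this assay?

Probably so, and a standard paired agreement analysis will tell you.

I would distrust similar pulse responses if the datasets came from mice with opsin in different sensory populations. Abrupt illumination synchronizes firing and can obscure such differences, so I would then ask for slow ramps too. Here the same mice supplied both datasets. There is no difference in targeted fibers for the pulses to obscure.

First, decide how much disagreement your experiments can tolerate, using ordinary day-to-day variation as a guide. Next, estimate each mouse's 50% threshold on each stand and subtract old from new. Calculate the mean difference with its confidence interval, along with approximate limits of agreement, mean ± 1.96 × SD of the differences. Plot each difference against that mouse's average to look for a trend.

Then separate fast and slow responses at the dip in the latency histogram, and compare their proportions and median latencies within mice. If the intervals and limits fall within your tolerances, pool the data, retaining the mouse as the unit of analysis.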